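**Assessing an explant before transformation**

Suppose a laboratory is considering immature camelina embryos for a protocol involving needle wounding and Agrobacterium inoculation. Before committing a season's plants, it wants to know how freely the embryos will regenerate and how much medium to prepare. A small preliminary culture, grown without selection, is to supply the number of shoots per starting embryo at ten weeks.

The customary shortcut is to omit the bacteria and reduce the count to allow for damage. Here it can lead to rejecting a usable explant. In line Cam139 with strain LBA4404/pSB1, pricking followed by inoculation more than doubles shoot production relative to pricking alone, although inoculating unpricked embryos adds nothing.

The preliminary culture should therefore receive the whole treatment. Pre-culture, prick, inoculate and co-cultivate replicate dishes, keeping pricked-only controls beside them. Regenerate all on 150 mg/L Timentin without hygromycin, provisionally allowing three shoots per inoculated embryo.

Is this sure to work? As a way of measuring regeneration, yes, within the variation among dishes. The increase may stem from the bacteria or from the media and handling, and the pilot reproduces both. It does not guarantee an increase with other lines or strains, nor are the extra shoots proven to yield extra transgenic plants.

Accept or reject the explant on the fully treated count, and set transformation numbers from a separate run under hygromycin in which every survivor is screened.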